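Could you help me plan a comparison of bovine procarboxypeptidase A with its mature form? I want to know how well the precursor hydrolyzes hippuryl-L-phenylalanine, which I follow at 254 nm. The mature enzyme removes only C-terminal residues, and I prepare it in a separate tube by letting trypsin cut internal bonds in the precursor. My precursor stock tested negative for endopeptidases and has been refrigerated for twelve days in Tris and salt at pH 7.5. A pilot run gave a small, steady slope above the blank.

You can use your refrigerated stock in an ordinary kinetic comparison.

Storage needs special handling when a zymogen can be activated by its own mature form. Urokinase is an example, since it appears to cut its precursor after residue 158 even in the plasmin-resistant K158E mutant. Enough active enzyme accumulates at 4 °C to pass for intrinsic activity, so that protein belongs in 10 mM benzamidine until size exclusion immediately before the assay.

Your precursor needs an internal cut, whereas its mature form only trims C termini. It therefore has no such route to activation, and adding an inhibitor and a daily column would cost protein for no benefit. Proceed as follows.

1. Measure the concentration of both proteins, and check their purity and size on a gel. Keep the trypsin and its pipette tips away from the precursor stock.
2. Prepare a range of substrate concentrations in one buffer, staying within the linear absorbance range of your instrument. Bring everything to the same temperature.
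3. Choose a concentration of each protein that gives a measurable initial slope. You will probably need much more precursor than mature enzyme.
4. Record triplicate initial rates at each substrate concentration, with matching blanks that lack enzyme. Confirm that doubling the protein doubles the corrected rate.
5. Subtract the blanks, and convert the slopes to molar rates using the path length and the change in extinction coefficient on hydrolysis.
6. Fit v = kcat × E × S / (KM + S) over the range where simple saturation holds. Here v is the rate, E is enzyme concentration, and S is substrate concentration. If you cannot approach saturation, take kcat/KM from the initial slope of v/E against S.

Report kcat/KM for each form with its uncertainty, and give their ratio as the precursor's relative activity on this substrate.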